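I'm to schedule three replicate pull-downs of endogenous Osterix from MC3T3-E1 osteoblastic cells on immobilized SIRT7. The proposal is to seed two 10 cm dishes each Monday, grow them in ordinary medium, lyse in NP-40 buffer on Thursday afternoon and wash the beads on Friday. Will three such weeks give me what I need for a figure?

Until Thursday, my prey shares a cell with the very activity I'm using as bait. Enzymes often hold their substrates better than their products, so anything already processed may slip off the beads.

Osterix from untreated osteoblastic cells does bind SIRT7 poorly, probably because resident sirtuins have removed its acyl groups. I could spend three weeks reproducing a false negative, with a handsome input band every time. Inhibitor in Thursday's buffer can't put anything back.

So the calendar needs a Wednesday entry, to block deacylation while the cells are alive. I'll seed four dishes, giving two 10 mM nicotinamide and two vehicle 24 hours before harvest. Each lysate goes onto both SIRT7 and tag-only resin without added NAD⁺, making four pull-downs a week. I'll divide each bound signal by its own input, expecting more capture from the treated dishes.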